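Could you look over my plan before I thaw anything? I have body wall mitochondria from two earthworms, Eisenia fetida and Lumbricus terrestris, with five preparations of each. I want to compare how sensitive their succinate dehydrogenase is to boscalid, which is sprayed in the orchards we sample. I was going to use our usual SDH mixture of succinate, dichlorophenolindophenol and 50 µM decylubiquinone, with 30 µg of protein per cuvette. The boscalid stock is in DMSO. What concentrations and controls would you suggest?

The most useful change is to drop the decylubiquinone and measure succinate:cytochrome c reductase, which runs on the quinone already in your membranes. Boscalid competes with quinone, so your mixture would understate its potency, possibly by different amounts in the two worms. Here is how I would proceed.

Begin by measuring uninhibited SDH activity in all ten preparations, and dilute them until they agree. A fixed 30 µg could deliver quite different activities, which alone can move an IC50.

For the titration, use 10 mM phosphate at pH 7.8, 0.1 mM EDTA, 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone. If your usual mixture contains antimycin, remove it, since electrons must cross complex III. Let the mitochondria sit with succinate first and boscalid second. Go from nanomolar levels toward several hundred micromolar, but stop at the solubility limit, which boscalid will reach early. Every cuvette gets the same DMSO because the solvent slows respiratory enzymes.

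Start each reaction with 45 µM oxidized cytochrome c and take the slope at 550 nm. Deduct a blank containing 15 mM malonate, then fit v/v0 = 1/(1 + ([I]/IC50)^h). Here v0 is the DMSO-only rate and h describes steepness.

Reserve enough material to repeat the series in both species on 20 mM glycerol-3-phosphate. That substrate uses endogenous quinone and complex III without involving SDH. If its IC50 is much higher, usually by more than tenfold, you can credit SDH. If you see inhibition, follow up with glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. Treat the latter as a rough guide, since its added quinol competes too. Should either control IC50 approach the succinate one, report a possible contribution from both complexes.

I can't predict how much added quinone matters in worms. Put 80 µM decylubiquinone into a partly inhibited reaction and its vehicle partner, and look for lower percent inhibition.

Present the values as pathway IC50s under your conditions, since toxicity in soil also involves uptake and metabolism. Switch to a defined quinone titration if you want Ki, purify the enzyme, or find complex III defective or more sensitive.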